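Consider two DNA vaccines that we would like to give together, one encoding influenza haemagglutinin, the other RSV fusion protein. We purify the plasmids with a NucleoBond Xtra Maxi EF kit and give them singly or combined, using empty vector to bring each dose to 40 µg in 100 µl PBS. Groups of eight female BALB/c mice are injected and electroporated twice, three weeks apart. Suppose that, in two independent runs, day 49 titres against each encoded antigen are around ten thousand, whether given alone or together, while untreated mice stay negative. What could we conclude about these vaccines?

I'll take these titres to be ELISA endpoints, which respond to any antibody that binds the coated well. Could I get that signal if neither plasmid expressed its antigen? Bacterial DNA and electroporation cause inflammation that untreated mice never experience, but I'd expect a slight rise in background at most, far short of ten thousand. Sera from each single-vaccine group, tested against the other antigen, would confirm this without more mice.

I also wonder about endotoxin acting as an adjuvant. The EF kit typically leaves less than about 0.1 endotoxin units per microgram, so a dose would carry roughly four units at most, under a nanogram. Adjuvant doses in mice are usually micrograms, and total DNA is matched across vaccinated groups, so I can dismiss that.

Could interference be hidden? A saturated reading at one dilution could conceal it, but titration to an endpoint avoids that ceiling. A severalfold loss should have shown in two runs, although one below roughly twofold might not.

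I'd conclude that both vaccines reproducibly induce antibodies to their encoded antigens in BALB/c mice, and that combining them causes no evident loss of either response at this dose and time. That supports giving them together, with protection and T cell responses still to be measured.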